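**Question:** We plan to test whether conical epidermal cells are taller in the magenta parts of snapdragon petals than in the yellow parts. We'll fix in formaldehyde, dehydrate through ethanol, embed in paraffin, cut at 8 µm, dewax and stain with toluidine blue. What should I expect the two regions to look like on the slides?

**Best answer:** Your groups are defined by a marker that must pass through several harsh treatments. People tend to write such markers off at the first step, although a plentiful signal can lose much and still be detected. In plant wall analysis, for instance, alkali strips pectin of the esters that one antibody prefers, yet that antibody still finds pectin in alkali extracts.

Your marker is soluble pigment. Expect the finished slides to lack it, but if you blame the ethanol, you may miss the stage at which each cell's colour can be read directly.

Snapdragon's magenta and yellow can survive fixation, dehydration and embedding, for unknown reasons, and disappear during dewaxing and later processing. Leave out tracking dyes such as eosin and inspect a trial section under brightfield with its wax on. If the pattern shows, photograph every section before dewaxing, just as you would to compare pigment with gene expression. Then stain, photograph the same fields, and align the pairs by their veins to assign a colour to each measured region.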